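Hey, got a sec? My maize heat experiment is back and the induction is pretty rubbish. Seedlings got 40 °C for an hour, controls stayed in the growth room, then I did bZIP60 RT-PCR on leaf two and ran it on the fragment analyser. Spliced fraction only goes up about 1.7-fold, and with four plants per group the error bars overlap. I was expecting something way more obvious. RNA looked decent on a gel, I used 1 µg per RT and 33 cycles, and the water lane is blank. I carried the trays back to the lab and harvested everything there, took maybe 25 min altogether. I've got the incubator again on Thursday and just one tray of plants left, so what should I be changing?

Change the harvest first. Splicing falls once plants cool and the spliced transcript turns over, so 25 minutes out of the heat could have cost you much of the induction.

1. Take liquid nitrogen to the incubator. Remove one plant at a time and freeze the same part of leaf two within 30 seconds. Freeze controls in the growth room at matching times.
2. Make sure the leaves really get hot. Preheat the incubator, put a thermometer at leaf height and keep humidity up, since transpiration cools them. Water beforehand and stay at 40 °C.
3. If numbers allow, use five or six plants each for control, 30 minutes and 60 minutes, in case the peak is early. With a dozen or fewer, keep just control and 60 minutes.
4. Before Thursday, rerun your existing cDNA at 26, 28 and 30 cycles. At 33, plateau effects and heteroduplexes can distort the ratio. Use the lowest number giving measurable peaks. If the gap widens, PCR was part of the problem.

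Check your control values too, as high baseline splicing from a warm growth room would shrink the fold change. So would PCR background, since unspliced bZIP60 can give a small spliced-size peak that a water lane won't reveal. To see whether this happens in your maize assay, include a matched amount of genomic DNA in the rerun and correct both groups for any spliced-size signal it gives.

For a positive control, float spare leaf strips on 2 mM DTT for two hours. If those splice well but promptly frozen heated leaves don't, try 42 °C next. Keep half of each ground sample frozen as a backup.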